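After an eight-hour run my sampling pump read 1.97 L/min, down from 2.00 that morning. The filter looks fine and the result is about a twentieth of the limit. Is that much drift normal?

Yes, that is normal. The drop is 1.5%, comfortably inside the usual tolerance of 5% between the flow checks before and after sampling, so the sample is valid. Small changes like this come from filter loading, temperature and the repeatability of the calibrator itself.

Use the mean flow, 1.985 L/min, which gives about 953 litres over 480 minutes, and record both readings. At a twentieth of the limit, the difference has no bearing on your conclusion. Recharge the pump and carry on using it.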